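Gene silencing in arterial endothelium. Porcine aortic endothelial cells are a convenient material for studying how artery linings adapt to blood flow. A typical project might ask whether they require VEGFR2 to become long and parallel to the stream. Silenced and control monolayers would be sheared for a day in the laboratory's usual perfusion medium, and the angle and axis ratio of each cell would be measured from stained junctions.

A negative result in one perfusion medium is too little to show that the receptor is dispensable. In human umbilical vein endothelial cells, VEGFR2 siRNA suppresses alignment and elongation in M199, whereas both proceed normally in EBM-2. The basal formulation is responsible, since equalising serum and withholding growth supplements does not remove the difference. How it acts is unknown. The effect is not established for pig aortic cells, which need their own comparison.

Divide control and silenced cells from one animal between M199 and EBM-2. The umbilical vein conditions offer a starting point: 2% fetal bovine serum and 1% penicillin/streptomycin in each medium, a change of medium four hours before flow, and 24 hours at 15 dyn/cm². Establish that the protein is depleted and the monolayer intact in both. Fit ellipses to the cell borders, then test whether the effect of silencing differs between media.

Where the effects agree, use either medium and name the tested media and shear in the conclusion. Where they differ, describe the requirement as medium-dependent and adopt the medium that exposes it.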